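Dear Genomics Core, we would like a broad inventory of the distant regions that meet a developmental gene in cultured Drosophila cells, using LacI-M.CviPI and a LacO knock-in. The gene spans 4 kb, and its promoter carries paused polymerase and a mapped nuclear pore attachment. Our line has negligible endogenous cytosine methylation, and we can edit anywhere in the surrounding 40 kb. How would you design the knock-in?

Native methylation is the common concern in animal cells, but your line has too little to confuse the readout.

The design turns instead on the target being tethered, when the measurement needs a reporter that travels. Near its tether point, a flexible chain probably samples little space. Farther along, it can make more excursions, each of which may leave a lasting mark.

Here the tether point is the pore-bound promoter, which is also the most natural place to put an array. We suspect that an insertion there would give convincing local methylation and an inventory that is much too short. In budding yeast, arrays within about 3 kb of a pore attachment report several-fold to over tenfold fewer distant partners than those 6–9 kb away. Whether flies behave similarly, and over what distances, is untested.

We therefore recommend an offset array, with the spacing checked in your cells. Make separate lines carrying 256 repeats at roughly 2 kb, 8 kb and 16 kb from the attachment, and screen both flanks of each position for other pore sites. The 8 kb line is the provisional discovery line, and the outermost allows for a different scale in fly chromatin. Please also supply cells expressing the enzyme without an array, so that we can titrate induction and call gains over background.

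If proximity is limiting, the offset lines should show more distant contacts with comparable local signal. We would then use the nearest position that gives a broad list, since a more remote one may increasingly report partners unrelated to the pore, and record the distance to the attachment beside every count.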